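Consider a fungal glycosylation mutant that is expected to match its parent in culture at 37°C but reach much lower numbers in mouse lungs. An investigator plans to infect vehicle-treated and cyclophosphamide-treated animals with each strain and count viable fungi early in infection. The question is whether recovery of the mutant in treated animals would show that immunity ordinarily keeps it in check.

A quick yes would credit immunity with a shortfall that body heat may have caused. The reason follows from how the counts arise.

Assume, as a simplification, equal inocula and exponential change. Each strain's log burden then rises with time multiplied by its average growth rate minus its average rate of immune killing. Define the deficit within a treatment group as:

D = mean log10 parent burden − mean log10 mutant burden.

Under that assumption, D = t(G + K)/2.303, where t is elapsed time, G is the mutant's average growth rate shortfall, and K is its excess killing rate.

Rescue means that D shrinks. Attributing this to K requires G to be unaffected by treatment. But healthy mice rise from about 36.5°C by day toward 38°C at night, and cyclophosphamide cools them by about 1°C within a day. A mutant can grow normally at 37°C and barely grow at 38°C, so the drug can plausibly shrink either term. Counts alone cannot separate them, which leads to these steps.

1. Compare parent, mutant and complemented strains at 36, 37 and 38°C, verifying the medium to ±0.2°C with a calibrated probe. Use agar dilution spots as well as broth, where the defect can be milder.

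2. Divide mutant growth rate by parent growth rate in at least three independent runs, because the parent also slows with heat. Look for a falling ratio that complementation corrects.

3. Measure both groups' core temperatures day and night, before and throughout infection.

4. Calculate D for each group.

Constant relative growth and viability across those body temperatures leave the immune reading reasonable. Selective failure at 38°C makes cooling the likely cause of rescue, as with Histoplasma pmt2 in C57BL/6 lungs, although immunosuppression remains possible. In that case, report probable restriction by heat, and try warming treated mice to control temperatures if the cause must be established.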